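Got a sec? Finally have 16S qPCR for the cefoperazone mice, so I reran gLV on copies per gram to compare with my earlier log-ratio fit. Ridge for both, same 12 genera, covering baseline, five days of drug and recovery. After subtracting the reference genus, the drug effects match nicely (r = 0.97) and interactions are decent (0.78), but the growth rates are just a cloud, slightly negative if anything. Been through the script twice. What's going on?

Your script is probably fine. The log-ratio model treats total load as constant, and cefoperazone can cut it by orders of magnitude. With swings that large, growth rates can lose all agreement while interactions hold up fairly well and drug effects best. Divide your qPCR totals by their overall mean and take the variance. Near or above 1, don't interpret the log-ratio growth rates. Far above 1, be cautious with the other terms too.

Load multiplies only the interactions, but growth, as the intercept, may absorb the error, though that mechanism is uncertain. Also, with all 12 proportions as predictors, you can add any constant to a genus's growth rate, subtract it from every interaction in that row, and get identical predictions. Ridge just picks a split.

To check that ambiguity, centre each row of both reference-subtracted interaction matrices on its mean, after multiplying the gLV coefficients by the mean total load. Agreement should improve if the split matters. Then compare predicted log-ratio rates of change at your observed samples, which the ambiguity doesn't affect. Use drug and recovery samples, since baseline rates will be near zero.

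Ridge also shrinks copies and proportions differently. You can see the combined damage by simulating from your fitted gLV, converting to proportions and running the log-ratio fit. If the cloud reappears with known parameters, the method is enough to explain it.

I'd report growth rates from the qPCR fit only, with intervals from bootstrapping whole mice, and use the log-ratio fit as support for the relative drug effects and, more cautiously, the stronger interactions.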